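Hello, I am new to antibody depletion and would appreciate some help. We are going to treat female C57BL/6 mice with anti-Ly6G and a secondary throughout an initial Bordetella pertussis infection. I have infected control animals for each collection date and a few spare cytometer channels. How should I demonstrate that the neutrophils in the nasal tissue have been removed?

Spend one spare channel on Siglec-F. Stain it first, then fix and permeabilise before adding the Ly6G stain, as the depleting antibody conceals surface Ly6G. Obtain separate absolute numbers for Siglec-F+ and Siglec-F− neutrophils, and set each against that date's controls.

In your model, the negative subset is the less consistently reduced, and an overall decline can mask its persistence. Why this happens is unresolved. Other groups' results disagree, so let your own counts establish the pattern. Describe the tissue as depleted only once both subsets have fallen adequately.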